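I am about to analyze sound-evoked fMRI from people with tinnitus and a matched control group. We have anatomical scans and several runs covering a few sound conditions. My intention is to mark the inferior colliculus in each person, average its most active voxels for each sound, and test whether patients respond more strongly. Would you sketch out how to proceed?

Plan around two outlines, because the boundary may decide your answer. Treating everyone alike does not guarantee equal bias. A patient excess seen with manual masks can fade with a template, although support for this is limited and the cause is unknown.

First, prepare manual masks without knowing diagnoses, plus a shared atlas mask, and record which analysis is primary.

Second, cross those outlines with two ways of keeping the top 10% of voxels: separate t-statistics for each sound, and one omnibus F-test against baseline. The latter keeps voxels identical when you compare sounds. Include whole-mask averages as a safeguard.

Third, convert each to percent signal change, 100 × mean condition coefficient / mean baseline in the same voxels. With the sample and model unchanged, list group means, differences and confidence intervals.

Fourth, under one selection rule, test whether manual-minus-atlas amplitudes differ between groups. If methods conflict, examine mask size, alignment, temporal signal-to-noise and stray voxels.

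Draw a firm conclusion only when the outlines agree in direction and rough magnitude. Even then, reduced sound tolerance could explain an increase.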